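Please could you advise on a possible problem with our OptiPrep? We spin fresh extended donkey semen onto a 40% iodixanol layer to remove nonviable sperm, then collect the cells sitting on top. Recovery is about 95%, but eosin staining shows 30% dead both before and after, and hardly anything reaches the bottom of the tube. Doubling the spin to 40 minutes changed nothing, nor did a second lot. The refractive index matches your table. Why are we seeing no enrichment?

The 40% layer is acting as a cushion, and your OptiPrep is very unlikely to be faulty. At about 1.21 g/mL, it is denser than nearly all the sperm, live or dead, so both stop on top however long you spin. That gives excellent recovery without selection. In stallions, the two separate at about 30% (1.16 g/mL), where most live sperm float and dead ones tend to sink.

I would try these in order:

1. Mix extended semen 1:1 with the 60% stock to give 30%. Layer 2 mL over 2 mL of 40%, and top with 2 mL of 20% in isotonic medium. Spin at about 1,000 g for 20 minutes and collect the 20/30 interface, leaving the band on the cushion. Donkey sperm may differ in density, so count and stain each band at first, adding 27 and 24% steps if needed. Calculate these percentages from the 60% stock, so 27% is 4.5 mL OptiPrep made up to 10 mL. If all fractions stain alike, the densities overlap too much and colloid is the better route.
2. Alternatively, use a silica colloid such as EquiPure or Androcoll-E. Extend to no more than 100 million sperm/mL, layer over room temperature colloid at the maker's recommended volumes, and spin at 300 g for 20 minutes in a swinging bucket with the brake off. Remove the upper layers, collect the pellet with a clean pipette and wash once. Expect to recover roughly 30 to 60%, depending on the jack.
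3. If you need only a few sperm, a swim-up for 30 to 45 minutes at 37°C gives a highly motile fraction at low yield.

Compare methods on one split ejaculate, scoring at least 200 cells with the same eosin exposure time. Lower recovery is part of success here: with 30% dead going in, even perfect separation would return only 70% of the sperm.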